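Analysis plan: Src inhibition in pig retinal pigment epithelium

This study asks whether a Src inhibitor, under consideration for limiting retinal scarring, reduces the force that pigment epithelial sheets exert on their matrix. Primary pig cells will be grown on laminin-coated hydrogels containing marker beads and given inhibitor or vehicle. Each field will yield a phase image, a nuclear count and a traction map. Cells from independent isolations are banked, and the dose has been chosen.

**Rationale.** Confluence will be an experimental factor. Untreated epithelia can pull almost three times as hard at about 80% coverage as after closure. If treated sheets remain between those levels, the drug will lower relative traction in one state and raise it in the other. A single matched coverage would conceal this. The evidence is confined to another cell type and inhibitor, so neither a reversal nor its threshold is assumed.

**Design.** Vehicle and inhibitor will each be tested at about 80% coverage and in fully closed monolayers. Nearly closed fields will never be pooled with closed ones, and sparse cultures will not replace sheets.

A pilot including intermediate coverages will locate any change in control traction. It will also set seeding densities that reach each target with equal culture time and drug exposure. All four conditions will run together on three gels each, in at least three independent isolations, with numbers revised for pilot variability.

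**Measurement.** We will record each field's coverage, cell density and T = sqrt(mean(tx² + ty²)), using the traction components tx and ty within the cell-covered area. Reconstruction settings will be identical throughout.

**Primary analysis.** Fields will be averaged within gels, and gels within isolations. At each coverage, the effect is E = ln(T_inhibitor / T_vehicle). We will report both effects and the interaction, E_100 − E_80, with 95% confidence intervals across isolations. No pooled effect will be given, since opposite signs could cancel.

**Interpretation.** Plots of absolute traction against coverage will identify which group changes. Plots against density will assess whether crowding might contribute. A response will count as flat only if its interval is narrow and traction exceeds measurement noise. Falling controls with flat treated values will be described as loss of the confluence-associated drop, without inferring increased contractility. If only one state is usable, the conclusion will name it and note that the direction may differ elsewhere.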